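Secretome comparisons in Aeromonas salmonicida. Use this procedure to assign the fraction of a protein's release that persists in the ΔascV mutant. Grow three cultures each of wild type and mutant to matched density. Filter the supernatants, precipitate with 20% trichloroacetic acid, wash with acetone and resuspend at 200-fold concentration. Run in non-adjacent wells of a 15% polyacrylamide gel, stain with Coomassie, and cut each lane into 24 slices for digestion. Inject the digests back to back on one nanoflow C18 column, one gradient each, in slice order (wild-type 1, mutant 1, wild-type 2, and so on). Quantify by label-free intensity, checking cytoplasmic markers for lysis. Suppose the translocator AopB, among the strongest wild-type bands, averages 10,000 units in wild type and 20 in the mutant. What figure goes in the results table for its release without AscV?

The arithmetic gives 20 divided by 10,000, or 0.2%. Treating that as release without AscV requires the 20 units to have come from the mutant culture, and at one part in 500, small transfers between samples matter.

Non-adjacent wells make spillover in the gel a minor concern, but the injection order brings the samples back together. AopB migrates to the same slice in both lanes, so each mutant slice that could contain it runs immediately after the wild-type slice richest in it, on the same column with no wash or blank. Peptides retained in the injector and column then elute in the next run with the correct masses and retention times. Nanoflow carryover from an abundant sample is commonly, as a rough estimate, 0.1 to 1%, and hydrophobic peptides from a membrane-inserting translocator may be especially persistent. That would give about 10 to 100 units even if the mutant released nothing. Replicates run in the same order would reproduce the artefact.

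Slight lysis could also put real AopB in the mutant supernatant. Cytoplasmic markers help to assess that, but they cannot reveal AopB carryover, so clean markers would not validate the 20 units.

The table should therefore not give 0.2% as measured release. The defensible entry is "not distinguishable from carryover; at most about 0.2% of wild type", and the true value may be zero. The conclusion that AopB release depends almost entirely on AscV stands. To obtain a figure, the mutant digests should be rerun before any wild-type material on a clean column, with a preceding blank confirming that AopB peptides are absent. A blank injected straight after the wild-type AopB slice would show how much the original order contributed. Only signal that survives the clean run and exceeds the amount expected from lysis should be assigned to AscV-independent export.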